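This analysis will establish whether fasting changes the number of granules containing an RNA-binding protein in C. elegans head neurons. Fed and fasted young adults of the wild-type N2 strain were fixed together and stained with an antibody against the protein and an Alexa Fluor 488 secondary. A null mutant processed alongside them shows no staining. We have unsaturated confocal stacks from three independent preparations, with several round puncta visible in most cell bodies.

Puncta need a tag-only control and a fluorophore swap when they come from a fusion to a protein such as mNeonGreen, which can form foci by itself in worm neurons even at single copy. These animals are wild type and the signal comes from an antibody, so there is no fluorescent protein to aggregate. The null mutant supports the specificity of the stain. We will therefore count puncta as usual, blind to condition and with one fixed threshold, average the counts per animal, and compare fed with fasted animals while accounting for preparation.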